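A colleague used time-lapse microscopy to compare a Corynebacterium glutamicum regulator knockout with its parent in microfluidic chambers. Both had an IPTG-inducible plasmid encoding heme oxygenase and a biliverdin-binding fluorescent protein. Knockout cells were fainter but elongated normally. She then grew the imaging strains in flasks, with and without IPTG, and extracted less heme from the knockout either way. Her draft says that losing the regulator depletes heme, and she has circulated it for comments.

The draft goes beyond the data, because it treats the flasks without IPTG as though they had no sensor. They held the same heme-degrading construct as the imaged cells. Background expression could shift heme balance differently in a regulator knockout while leaving elongation untouched. The extraction supports the accuracy of the images, yet the knockout alone might accumulate heme.

Further imaging cannot settle this. She should repeat the flask experiment with empty-vector versions of both strains beside the induced and uninduced ones, holding medium, heme supply and sampling time constant. From chemical heme per unit biomass, she should obtain the knockout-to-parent ratio, R, for each condition. The quantity log(R with sensor) − log(R with empty vector) tests whether the construct changes the effect. Its confidence interval must come from independent cultures, since cells sharing a chamber are not biological replicates.

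Her sentence can stay if the empty-vector R is clearly below one by both pyridine hemochrome and blank-corrected porphyrin fluorescence. That is quite possible. For now, she should restrict it to cells carrying the sensor.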